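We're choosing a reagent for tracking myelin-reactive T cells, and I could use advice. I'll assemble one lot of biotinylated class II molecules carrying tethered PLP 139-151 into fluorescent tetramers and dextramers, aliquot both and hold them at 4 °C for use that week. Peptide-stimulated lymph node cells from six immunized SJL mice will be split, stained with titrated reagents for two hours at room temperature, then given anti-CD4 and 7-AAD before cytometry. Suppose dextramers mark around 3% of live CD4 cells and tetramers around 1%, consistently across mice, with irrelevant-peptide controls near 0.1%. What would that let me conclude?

Both reagents stain well above the 0.1% background, and splitting each sample removes mouse differences from the comparison. Freeze-thaw damage could weaken a multimer, but yours come from one monomer lot and stay at 4 °C for a week at most, so that doesn't arise. Titration also makes underdosing unlikely. Dextramers carry more peptide-MHC complexes and fluorophores, so they should reveal cells that bind tetramers too weakly or dimly to count, probably including lower-affinity clones.

You could conclude that dextramers detect about three times as many PLP 139-151-specific CD4 cells in these stimulated cultures, with no extra background. Choose the dextramers for tracking.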